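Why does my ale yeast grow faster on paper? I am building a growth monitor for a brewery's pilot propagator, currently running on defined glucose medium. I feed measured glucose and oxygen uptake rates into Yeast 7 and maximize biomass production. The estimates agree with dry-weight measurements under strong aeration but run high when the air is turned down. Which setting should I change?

Set the bounds of r_1117 to (0, 0) at every aeration level, keeping both uptake constraints. This unsupported mitochondrial aspartate transport reaction permits a loop that probably supplies energy without respiration, so it inflates growth when oxygen is scarce relative to glucose. Your well-aerated estimates should hardly change.

If low-air estimates remain high, fix growth at its optimum, minimize total absolute flux, and check any unusually heavy loops for unsupported reactions. Do that before raising ATP maintenance, which would lower your good estimates and leave the faulty route open.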